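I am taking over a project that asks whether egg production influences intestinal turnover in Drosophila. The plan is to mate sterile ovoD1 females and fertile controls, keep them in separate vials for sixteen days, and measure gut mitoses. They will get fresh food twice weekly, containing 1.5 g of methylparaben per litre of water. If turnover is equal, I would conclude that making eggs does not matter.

That conclusion assumes equally clean food. For virgin female Drosophila on one facility's preserved medium, a mucous surface film is a recurring problem, and it likely increases gut turnover. My sterile females are a different case, but similar film in their vials could inflate their counts and disguise a real decrease.

So I will examine both groups' vials each day and write down any film. If some appears, I will trial 3 g of methylparaben per litre of water against our recipe in both genotypes, without presuming it will win. Otherwise I will carry on with our present food.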